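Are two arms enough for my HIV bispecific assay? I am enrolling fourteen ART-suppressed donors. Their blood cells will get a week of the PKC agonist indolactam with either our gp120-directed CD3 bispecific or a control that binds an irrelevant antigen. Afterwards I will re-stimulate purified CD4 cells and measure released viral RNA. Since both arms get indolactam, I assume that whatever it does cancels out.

Matching removes the bias, but you can still lose sensitivity. PKC agonist pretreatment can itself depress the later RNA response, possibly leaving your bispecific nothing visible to remove. Allow for that drop in perhaps half your donors, although evidence is sparse and you should measure it yourself.

Include replicated vehicle and indolactam-only cultures for everyone. Calculate indolactam-only RNA over vehicle RNA, and mark decreases exceeding replicate scatter using a cutoff chosen beforehand. Then compare active with control. Finding no difference in a marked donor leaves killing unresolved. Show all fourteen, both pooled and grouped.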